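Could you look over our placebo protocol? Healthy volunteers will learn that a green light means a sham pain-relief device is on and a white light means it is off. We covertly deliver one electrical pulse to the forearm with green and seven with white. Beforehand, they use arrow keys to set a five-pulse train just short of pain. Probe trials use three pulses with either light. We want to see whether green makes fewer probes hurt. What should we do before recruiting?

First, pilot the probes exactly as they will be delivered, by computer and scattered among the one-pulse and seven-pulse trials. A level chosen with the keys can hurt considerably more once it is imposed. Stopping short of pain and dropping two pulses may still leave most probes painful under both lights.

Use ratings from −50 to +50, with pain beginning above zero. Calibrate to −5 or lower while showing a third, neutral color. Work out the painful fraction for each light, and look for an average near one half. If it is well above that, try two-pulse probes or calibrate to −10. Neither change has been validated, and the forearm may need its own correction, so repeat the pilot. Add pulses to the white-light training stimulus if it stops hurting.

Reset the current between blocks, always giving both lights the same probe, but expect the bias to survive. People may select more current as though habituating and then report more pain, which suggests overcorrection.

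Your placebo effect is each volunteer's painful fraction with white minus that with green.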